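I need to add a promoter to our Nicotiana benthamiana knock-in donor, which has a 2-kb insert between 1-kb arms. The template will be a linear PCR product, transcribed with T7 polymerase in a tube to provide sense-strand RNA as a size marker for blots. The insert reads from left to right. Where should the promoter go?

Run-on around a plasmid is no concern, because my template is linear.

Choosing an end for a donor promoter does sound familiar. When a part's benefit is poorly understood, trying one placement can miss it: in plants, U6 may do nothing on the left yet improve knock-in from the right. But that uncertainty concerns repair inside a cell. My product is the RNA itself, and its required strand fixes the direction. A promoter reading back from the right would make antisense.

So I'll use the ordinary design, with the T7 promoter on the forward primer, ahead of the left arm. I'll transcribe, remove the template with DNase, and check for a roughly 4-kb RNA on a denaturing gel.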